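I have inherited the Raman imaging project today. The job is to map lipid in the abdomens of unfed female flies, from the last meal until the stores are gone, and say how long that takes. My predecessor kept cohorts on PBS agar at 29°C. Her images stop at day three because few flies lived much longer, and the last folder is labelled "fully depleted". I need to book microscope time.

That label assumes death meant empty stores, but PBS can kill sooner. Better imaging cannot recover the missing days. I will pour 2% agar with just the buffer, salts and trace metals from the holidic recipe, which could give me up to roughly ten days. I should book through day seven at least, since oenocyte lipid falls late and small fat body droplets appear after about day five. This is not widely confirmed, so I will keep PBS and water controls and assay triglyceride and glycogen in dying flies.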